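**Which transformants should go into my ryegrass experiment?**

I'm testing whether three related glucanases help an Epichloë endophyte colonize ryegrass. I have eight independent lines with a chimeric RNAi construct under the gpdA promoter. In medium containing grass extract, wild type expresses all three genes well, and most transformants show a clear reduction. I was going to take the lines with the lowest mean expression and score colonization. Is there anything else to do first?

**Accepted answer**

Yes, inoculate ryegrass with all eight and choose from expression in the plants. Neither gpdA nor grass extract ensures that silencing carries over. A target can rebound in the host and even overshoot wild type.

Use a wild-type time course to find early and established stages that catch each gene's induction. At both, collect colonized tissue for your candidates, wild type and an empty-vector line, with three or more biological replicates.

Quantify each target and any untargeted paralogs, keeping primers outside the insert fragments. Normalize to stable, fungus-specific references and calculate 2^(−ΔΔCq) against wild type in plants at that stage, provided efficiencies are close to 100%. Skip the mean, which can bury an overexpressed gene, and judge each transcript's knockdown and abundance.

All eight might share an escaping gene. In that case, change the construct or narrow your claim. When scoring colonization, recheck expression, measure glucanase activity if you can, and look for agreement between lines.

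This behavior is known from only a few pathogens, so your comparison will show whether it applies to your endophyte.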